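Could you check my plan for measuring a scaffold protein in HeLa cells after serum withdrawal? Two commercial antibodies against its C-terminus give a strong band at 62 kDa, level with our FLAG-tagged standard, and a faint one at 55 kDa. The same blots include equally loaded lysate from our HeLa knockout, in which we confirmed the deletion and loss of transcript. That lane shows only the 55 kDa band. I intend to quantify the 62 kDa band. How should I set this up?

Go ahead with the 62 kDa band. A strong band can mislead when its identity rests only on agreement between antibodies and a match to a tagged standard. Antibodies against the same region may bind the same unrelated protein, and a tag may slow the standard enough to line up with it. Your verified knockout settles the question, because it removes the 62 kDa band with these antibodies in this cell type. The surviving 55 kDa band is probably nonspecific, and you need no further identification controls.

1. Choose the cleaner antibody and run a lysate dilution series to find a load at which signal is proportional to input.
2. Prepare fed and starved cultures in independent biological replicates, and run each pair on the same gel.
3. Record a total-protein stain, then image the antibody signal without saturation.
4. Measure the 62 kDa band in a box that excludes the lower band, and subtract local background.
5. Divide by the lane's total-protein signal, and report the starved-to-fed ratio for each replicate.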